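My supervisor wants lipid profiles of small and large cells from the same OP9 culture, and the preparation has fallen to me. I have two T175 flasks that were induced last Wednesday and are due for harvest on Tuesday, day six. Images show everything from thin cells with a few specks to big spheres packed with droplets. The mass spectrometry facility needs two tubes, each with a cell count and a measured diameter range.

The obvious move is to spin, skim off the adipocytes and label the pellet "progenitors." With these flasks, that could give me one nearly empty tube and one mislabeled mixture. I should expect day-six OP9 to collect at the bottom at every stage, from around 7 to 40 µm, with lots of cells larger than 35 µm. Waiting may not bring up a layer either. Skimming can work for human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures, though why they differ is unresolved.

First, then, I'll mix the harvest and put a little aside uncentrifuged. The rest gets a soft spin, and I'll retain the entire contents while examining sediment, liquid and surface for lipid-laden cells with nuclei.

Next comes the accounting, since support for pelleting is only qualitative. Do the pellet's cell numbers and diameters match the uncentrifuged sample, especially past 30 µm? If not, I'll hunt through the upper fractions and watch for loose fat that would point to ruptured cells. I'll assess maturity using both width and droplet structure, because a lipid dye can light up a fifth to over half of the small cells.

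Should a layer form, I can recover and wash it, but two defined size classes require sorting regardless. Our fluorescence sorter is a poor choice. I could lose around half the big cells at 10 psi, and virtually all those over 30 µm at 20 psi. Deterministic lateral displacement, which diverts large cells through rows of tiny posts, should retain over nine tenths.

I'll request an array with 42 µm gaps and a one-fifteenth row shift, and verify the expected 19 µm cutoff on spare cells. I'll filter the feed and keep it stirred. Finally, I'll undo the roughly fortyfold dilution by spinning both outputs gently, check the liquid before removing it, and count and measure each tube.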